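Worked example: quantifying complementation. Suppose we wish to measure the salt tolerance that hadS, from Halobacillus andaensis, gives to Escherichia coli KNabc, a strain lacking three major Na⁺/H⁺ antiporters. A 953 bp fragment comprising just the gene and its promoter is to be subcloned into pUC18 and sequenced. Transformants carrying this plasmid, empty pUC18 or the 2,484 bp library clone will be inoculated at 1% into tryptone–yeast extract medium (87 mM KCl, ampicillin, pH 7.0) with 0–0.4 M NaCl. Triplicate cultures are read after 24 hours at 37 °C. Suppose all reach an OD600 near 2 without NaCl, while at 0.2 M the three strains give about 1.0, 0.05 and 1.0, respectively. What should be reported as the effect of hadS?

Start with the cultures without added NaCl. All three reach an OD600 near 2, so none of the plasmids causes a general difference in final yield.

Next, ask whether something other than hadS could explain growth in salt. The vector would have to confer tolerance by itself, but cells carrying empty pUC18 reach only 0.05, barely above the roughly 0.02 expected from the inoculum. Another gene on the 2,484 bp library insert could have been responsible, but the sequenced 953 bp subclone contains only hadS and its promoter and grows just as well. The additional DNA is therefore unnecessary for the rescue seen here.

Now calculate the effect at 0.2 M NaCl. The hadS strain retains 1.0/2, or about 50%, of its yield without added salt, whereas the vector control retains 0.05/2, or about 2.5%. The difference between the strains is 0.95 OD units and the ratio is about 20. That ratio is approximate because its denominator is so small, so give both OD values with the standard deviations of the triplicates.

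Report that hadS with its own promoter is sufficient to restore growth of E. coli KNabc in 0.2 M NaCl at pH 7.0. It raises the 24-hour OD600 from about 0.05 to 1.0, roughly 20-fold over empty vector, and reproduces the full effect of the library clone at that salt concentration.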